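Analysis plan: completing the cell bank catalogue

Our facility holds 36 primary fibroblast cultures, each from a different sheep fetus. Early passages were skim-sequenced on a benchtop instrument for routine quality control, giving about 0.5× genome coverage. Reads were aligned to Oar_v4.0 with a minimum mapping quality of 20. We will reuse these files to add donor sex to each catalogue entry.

Thresholds will come from the cultures' observed clusters, because this assembly puts X-to-autosome coverage around 0.74 for XX and 0.42 for XY. The human threshold of 0.80 would miss typical female donors.

We will divide X reads per base by each autosome's reads per base, taking the mean as Rx and SD/√26 as SE. After a plot confirms two groups, we will place cutoffs between them, initially Rx − 1.96 × SE > 0.65 for XX and Rx + 1.96 × SE < 0.50 for XY. Known-sex controls will test these provisional values.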